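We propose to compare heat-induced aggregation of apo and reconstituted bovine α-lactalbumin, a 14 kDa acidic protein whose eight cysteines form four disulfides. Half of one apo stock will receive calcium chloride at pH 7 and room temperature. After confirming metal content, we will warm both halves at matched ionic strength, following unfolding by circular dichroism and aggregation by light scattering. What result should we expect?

Review: Only one half undergoes metal loading, so I considered whether that treatment could change anything besides occupancy. A preparative step can create an unrecognized form of a molecule when something reactive meets a susceptible group. With superoxide dismutase, added copper can oxidize free cysteines while metal content and activity look perfect, which probably explains why the reconstituted enzyme can seem overly resistant to aggregation. There, attribution requires thiol counts and a control that avoids or undoes the loading.

That reaction needs a free thiol, and this protein enters the loading step with every cysteine paired. Nor does calcium supply a redox catalyst.

Expect the calcium form to unfold at a higher temperature, since binding stabilizes the native fold. Any aggregation that depends on unfolding should be delayed, although neither sample need aggregate much. Proceed as proposed, and attribute a reproducible difference to calcium.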